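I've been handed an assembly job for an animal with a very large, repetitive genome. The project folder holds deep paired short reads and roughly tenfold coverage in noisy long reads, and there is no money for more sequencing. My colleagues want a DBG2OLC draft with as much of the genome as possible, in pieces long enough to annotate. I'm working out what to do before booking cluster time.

A quick run using every contig could leave me with a needlessly short, broken draft. The contigs serve as anchors for overlapping long reads, so collapsed repeats would link unrelated reads, while erroneous and tiny contigs would contribute little. Choosing anchors deserves most of my attention.

First I'll build unscaffolded contigs with SparseAssembler and plot their depths against their lengths. The cluster of long contigs marks single-copy depth. Nominal coverage would mislead me, because trimming lowers it and reported depth is often in k-mers: about C × (L − k + 1)/L, with trimmed coverage C, read length L and assembly k-mer size k.

Next I'll keep contigs over about 300 bp, at half to one and a half times the central depth, adjusting from the plot. Heterozygosity or single-copy sex chromosomes would make me try a lower floor. I shouldn't lose my nerve if most contigs and approaching half their bases disappear. That sequence can return through the long reads.

Then I'll run DBG2OLC with reads of at least 1 kb, starting from `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Chimera removal stays on despite the low coverage.

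The evidence for filtering is thin and doesn't establish better structural accuracy, so I need an unfiltered control with the same settings. After that I'll vary cutoffs and parameters, judging N50 and total length together, and setting `LD 0` to recompute compressed reads whenever the contigs change. Consensus must use the same contigs as the chosen run, followed by short-read polishing.

Finally, since misjoins and duplication can flatter both statistics, I'll check BUSCO recovery and map the short reads back. I want high proper pairing, with single peaks for depth and insert size. I'll warn everyone that repeats will remain incomplete, so even a useful draft may fall well below the genome size.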